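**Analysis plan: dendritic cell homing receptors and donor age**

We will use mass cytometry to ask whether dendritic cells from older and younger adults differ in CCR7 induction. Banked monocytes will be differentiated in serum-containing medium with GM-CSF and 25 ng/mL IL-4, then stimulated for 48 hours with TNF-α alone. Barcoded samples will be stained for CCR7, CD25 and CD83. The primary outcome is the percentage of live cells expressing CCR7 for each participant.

Only cultures cleared of IL-4 before stimulation will enter the primary analysis. Suspended and attached cells will be pooled, centrifuged, washed in three large volumes of unsupplemented RPMI, and replated in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α only.

Partial medium exchange will count as a deviation, because IL-4 inhibits CCR7 induction even at 1 ng/mL. An apparent age effect could otherwise reflect differing sensitivity to leftover cytokine. As this inhibition is not widely replicated, we will report paired differences against aliquots from the first participants deliberately maintained in IL-4.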